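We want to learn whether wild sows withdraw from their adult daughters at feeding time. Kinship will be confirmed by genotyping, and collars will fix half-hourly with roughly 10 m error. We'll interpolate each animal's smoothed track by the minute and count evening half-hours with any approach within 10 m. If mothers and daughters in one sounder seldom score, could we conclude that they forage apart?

Misassigned mothers would be the common objection, but your genotyping answers it.

The weaker point is that togetherness is judged from paths fitted singly, at a scale comparable to their uncertainty. Each fit makes its own corrections, which can open a gap where the observations showed none.

In pigs, interpolation finds encounters between rare associates, yet can reduce rates between group-mates, probably for that reason. A mother and daughter feeding together could stay just over 10 m apart on the fitted tracks for an entire window, and you would read that as withdrawal.

Score the same evenings from the raw fixes, and compare the rates for each mother and daughter, since interpolation may remove more contacts than it adds. Check predicted distances wherever the fixes put them together, and rerun at 5 and 15 m. Separation that persists in both versions supports your reading. If it appears only after fitting, report both rates and leave the claim unmade.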